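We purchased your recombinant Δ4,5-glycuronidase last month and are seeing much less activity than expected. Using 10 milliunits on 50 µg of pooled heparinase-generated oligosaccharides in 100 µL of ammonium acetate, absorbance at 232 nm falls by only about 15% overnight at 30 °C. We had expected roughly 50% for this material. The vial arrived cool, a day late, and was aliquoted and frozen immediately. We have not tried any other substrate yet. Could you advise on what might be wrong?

The likeliest explanation is that much of your substrate is resistant to the enzyme. The commonly used Flavobacterium Δ4,5-glycuronidase cannot remove an unsaturated uronic acid carrying a 2-O-sulfate, and these ends dominate heparin digests, particularly those made with heparinase I. A day's delay is unlikely to have mattered if the vial stayed cool.

The quickest test is to digest an unsaturated heparin disaccharide lacking 2-O-sulfate, both alone and spiked into your pool. Use about 100 µM, which gives an A232 near 0.5 in a 1 cm cell, with a fresh enzyme aliquot under the datasheet conditions. Follow it for an hour and again overnight, alongside a blank without enzyme.

1. If the standard is consumed in both tubes, the enzyme is working and your pool is the limitation. Treat it with Δ4,5-hexuronate 2-O-sulfatase first, then add the glycuronidase. If your 50% estimate already allows for 2-O-sulfation, try three to five times more enzyme, as longer chains may react more slowly. A pool rich in 3-O-sulfated tetrasaccharides may still fall short, because these often resist the Flavobacterium enzyme even without a terminal 2-O-sulfate.
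2. If it is consumed only on its own, the pool is inhibiting the reaction, probably through carried-over salt or a pH shift. Desalt it and check the final pH, since ammonium acetate buffers poorly near neutrality. About 0.1 mg/mL BSA also helps protect dilute enzyme overnight.
3. If it survives in both, the enzyme has probably lost activity in transit or on freezing. Please send us the lot number and those readings so that we can look into a replacement.

Please also check your starting absorbance. At 0.5 mg/mL, short oligosaccharides can read above 2 in a 1 cm path, where many instruments understate a decrease. Diluting the treated and untreated material to below 1 and rereading takes only minutes, so it is worth doing first.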